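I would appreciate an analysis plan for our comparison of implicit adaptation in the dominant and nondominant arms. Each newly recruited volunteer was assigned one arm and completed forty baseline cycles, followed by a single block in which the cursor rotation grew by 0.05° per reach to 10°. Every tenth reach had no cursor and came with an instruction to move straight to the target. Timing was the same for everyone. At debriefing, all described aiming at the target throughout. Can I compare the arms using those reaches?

A reach without feedback reflects baseline bias, implicit adaptation, and whatever deliberate aim the person fails to set aside. That last component distorts a comparison when one condition involves more aiming, as when people recall a strategy on meeting a large rotation again. In that case, you would want aim reports or clamped feedback.

Your rotation crept up to only 10°, and both groups kept aiming at the target. They had no strategy to carry into the probes. Each person also adapted once after the same baseline, so unequal washout experience is not a concern. Go ahead with the reaches you have.

Subtract each volunteer's baseline hand angle at each target, and sign the values so that compensation is positive for either arm. Average the probes within a window chosen before you inspect the group difference, such as the final quarter of the block. Compare those participant means with a two-sided Welch test, report the difference with its confidence interval, and plot both curves. You can read the result as the difference in implicit adaptation between arms.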